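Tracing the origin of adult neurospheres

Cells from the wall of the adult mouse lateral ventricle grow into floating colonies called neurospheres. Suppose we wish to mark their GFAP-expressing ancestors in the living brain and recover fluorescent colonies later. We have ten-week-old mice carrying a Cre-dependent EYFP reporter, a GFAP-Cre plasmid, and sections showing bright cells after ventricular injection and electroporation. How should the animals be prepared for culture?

Breed the reporter to GFAP-CreERT2, give the adult offspring tamoxifen, and then culture the ventricular wall. This labels sphere-forming cells, along with some deeper astrocytes. Electroporation mostly reaches the ependymal layer, and a GFAP promoter cannot act in cells that never receive the plasmid. Expect essentially no labeled spheres by that route, even eight weeks later. Electroporated cells make a few neurons in vivo, but in culture they form only transient clusters of 5-10 cells. Because the evidence is limited, check both routes in about three mice each, counting only full-sized spheres that survive passaging.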